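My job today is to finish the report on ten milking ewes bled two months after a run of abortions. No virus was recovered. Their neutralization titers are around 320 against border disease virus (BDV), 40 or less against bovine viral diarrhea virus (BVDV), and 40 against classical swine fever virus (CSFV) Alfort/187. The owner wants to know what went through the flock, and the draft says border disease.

Signing now could give the owner the wrong virus. The eightfold lead only makes BDV the closest match among those tested. Alfort/187 is genotype 1, and ewes infected with a CSFV-related ovine pestivirus can give this very profile while having titers in the thousands against genotype 2. Waiting for a high CSFV result before expanding the panel would miss them.

I will have the sera retested side by side against Alfort/187, the genotype 2 strains Diepholz and Catalonia01, BVDV-1, BVDV-2 and two BDV strains, one local. The ovine virus goes in too if we can get it. Dilutions must allow endpoints in the tens of thousands.

For each ewe, I will take the top titer per species and divide the leader by the runner-up, looking for at least four and agreement across the flock. "Probable BDV" stands only if BDV also beats genotype 2. If genotype 2 exceeds BDV and BVDV fourfold or more, I will suspect the ovine virus and contact the veterinary authority to rule out CSFV.

This pattern's specificity is unmeasured, so I will request any further placentas for sequencing.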